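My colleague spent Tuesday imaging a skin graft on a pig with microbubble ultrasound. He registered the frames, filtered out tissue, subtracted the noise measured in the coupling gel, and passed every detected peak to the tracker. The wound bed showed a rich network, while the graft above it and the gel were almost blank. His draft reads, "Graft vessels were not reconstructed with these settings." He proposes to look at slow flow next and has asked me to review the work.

His wording and his next step are both sound. A blank layer beside a bright one does raise a question about software that retains only a fixed number of peaks per frame. Strong bubbles, clutter and noise can apparently use up that allowance, even one larger than the expected bubble count, until a weak layer disappears. In that event, the first job is to reprocess with no limit. Because doing so also lets in false positions, measurement then requires cleaning the frames before localization.

However, he sent every peak to the tracker, so there is no limit to lift. He has also dealt with noise already, and the nearly empty gel suggests that few false tracks survive.

He should proceed to his filters. A temporal high-pass suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency), or roughly 2.5 mm/s for 50 Hz at 15 MHz. If he used one, he should lower its cutoff. After that, he can examine the imaging plane, the sensitivity and whether the graft is actually perfused.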